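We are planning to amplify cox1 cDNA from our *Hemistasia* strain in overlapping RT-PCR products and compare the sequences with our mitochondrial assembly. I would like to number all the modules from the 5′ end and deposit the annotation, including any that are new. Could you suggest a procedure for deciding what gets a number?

Try fitting each unmatched stretch to both neighbours' genomic flanks before numbering it. Standard alignment treats editing as mismatches, and some apparent mini-modules in *H. phaeocysticola* cox1 fit those flanks, very possibly as edited ends.

Extend from either side, letting genomic A pair with cDNA G and genomic C with cDNA T, and allowing Ts appended to the upstream module. Use many scrambled flanks as controls. If a real flank does clearly better, include the stretch under that neighbour's number. Otherwise leave it unnumbered, and reserve new numbers for pieces with a unique locus and their own precursor.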